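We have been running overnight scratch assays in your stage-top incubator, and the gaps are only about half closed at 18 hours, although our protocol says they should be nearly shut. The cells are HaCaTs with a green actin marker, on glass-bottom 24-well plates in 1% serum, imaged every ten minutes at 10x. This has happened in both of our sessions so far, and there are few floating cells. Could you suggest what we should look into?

The first thing to check is whether conditions on the stage are slowing the cells, most likely through evaporation, low temperature or poor CO2 supply. Next time, please scratch two identical plates and leave one in your usual incubator, photographing it at 0 and 18 hours. On the stage plate, leave a few wells unimaged until the end.

If only the incubator plate closes, the chamber is the problem. Lower volumes suggest evaporation, and pinker medium suggests low CO2. Use 1 ml per well, fill the outer wells with sterile water, top up the humidifier and prewarm for an hour. We can check the gas and the temperature in a dummy well with you.

If only the imaged wells lag, it is light stress, which can slow cells without detaching them. Track the gap in transmitted light and take green images every 30 to 60 minutes at low power.

If both plates lag, look at the assay, especially if your protocol was written for plastic or more serum. HaCaTs can be slow on bare glass, so coat with collagen I at about 50 µg/ml, start fully confluent and match the protocol's gap width. Include wells with 10 ng/ml EGF as a positive control, and unlabelled cells to test the marker.

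Your existing movies may already help: progressive slowing suggests drying or light, whereas a slow start suggests temperature, coating or serum.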